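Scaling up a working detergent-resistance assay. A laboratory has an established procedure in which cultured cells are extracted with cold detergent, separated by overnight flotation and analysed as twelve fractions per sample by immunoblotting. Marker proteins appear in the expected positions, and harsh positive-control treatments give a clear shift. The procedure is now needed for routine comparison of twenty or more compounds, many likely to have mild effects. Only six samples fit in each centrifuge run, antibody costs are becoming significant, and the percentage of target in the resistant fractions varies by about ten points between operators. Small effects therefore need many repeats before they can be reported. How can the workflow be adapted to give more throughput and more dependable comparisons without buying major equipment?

Screen with a pelleting assay, reserving flotation for confirming hits.

1. Extract, spin at about 20,000 g for 30 minutes at the extraction temperature, and compare supernatant with total lysate.
2. Cold extraction may hide mild weakening, so pilot temperatures around 20°C. Choose one where control target just begins dissolving, and keep it if a mild treatment separates better.
3. Quantify by dot blot, after checking antibody specificity and linearity.
4. Standardise the detergent-to-protein ratio, temperature and timing, using a controlled block and one detergent batch.
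5. Include vehicle and positive controls in every batch, and report changes from the same operator's vehicle across three independent experiments.
6. Validate against flotation using a mild treatment and the same extraction temperature, since pellets also contain cytoskeleton and aggregates.

If the methods disagree, keep flotation but pool fractions into resistant, intermediate and soluble samples, cutting lanes fourfold. Check hits for toxicity, and remember that amphiphilic compounds can alter extraction directly.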